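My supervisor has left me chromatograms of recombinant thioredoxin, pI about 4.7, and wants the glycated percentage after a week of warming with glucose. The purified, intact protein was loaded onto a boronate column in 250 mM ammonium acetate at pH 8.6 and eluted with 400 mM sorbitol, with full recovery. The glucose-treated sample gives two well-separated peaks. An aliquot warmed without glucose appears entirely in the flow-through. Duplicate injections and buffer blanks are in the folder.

This much salt can make an acidic protein stick without being glycated, in which case I would move toward 100 mM ammonium acetate. That problem would show up as a retained peak in the sugar-free aliquot. Mine has none in the very same buffer, so there is no background binding for a lower concentration to remove. I will use the existing runs. After subtracting the blanks at 280 nm, I will divide the sorbitol peak's area by the sum of both peaks, multiply by 100, and send that apparent percentage with the control result.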